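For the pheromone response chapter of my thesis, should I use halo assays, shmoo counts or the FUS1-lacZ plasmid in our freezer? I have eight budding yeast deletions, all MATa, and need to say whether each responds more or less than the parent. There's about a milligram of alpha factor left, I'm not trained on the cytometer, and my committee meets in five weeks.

Use FUS1-lacZ as your main assay, backed up by halos. The reporter quantifies changes in either direction, while halos test arrest and recovery. A milligram should cover both.

Check that the plasmid marker suits your strains and transform this week. Check BAR1 status too, because bar1 strains need far less pheromone. Pilot a dose series on the parent, roughly 0.01 to 10 µM for BAR1 or 0.1 to 100 nM for bar1.

In weeks two and three, treat 1 mL log phase cultures in selective medium for 90 minutes with no pheromone, a half maximal dose and a saturating dose. Measure Miller units with ONPG, using three independent transformants on separate days and always including the parent. Report basal and induced activity separately, since fold induction can mislead. Even at 10 µM, 27 cultures use only about 450 µg, but choose the lowest saturating dose and freeze aliquots.

For halos, put about 2 and 5 µg on discs over thin lawns (tenfold less for bar1), and record diameter and turbidity after one to two days. These are also your fallback if the plasmid fails.

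Save shmoo counts for suspected polarity genes or strains where the assays disagree. Fix a little of each induced culture so you can look later, leaving week four for repeats and five for writing.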